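A neuroscientist would naturally trust a match between a neural network layer and an auditory brain region once it recurs in new listeners. But a scoring method that reweights the network's features can pick a different layer from one that doesn't, just as reproducibly. Replication tests only the things that were allowed to vary.

**Exercise**

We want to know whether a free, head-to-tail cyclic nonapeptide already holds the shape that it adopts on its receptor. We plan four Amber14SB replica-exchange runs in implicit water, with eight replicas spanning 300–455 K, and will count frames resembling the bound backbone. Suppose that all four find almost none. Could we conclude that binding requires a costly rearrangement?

**Solution**

The four runs correspond to fresh groups of listeners, and the simulation protocol to the scoring method that nobody changed. Their agreement leaves its influence untested. A small ring may change shape only when neighbouring ψ angles flip at once, and Amber14SB runs can all fail to cross that barrier at 455 K. The bound shape could then be favourable but unvisited. We would overestimate the rearrangement cost, or wrongly fault the implicit water.

The analogy has a limit. The two brain scores ask different questions, whereas adequate samplers of one model must give the same populations, so our doubt can be settled.

Track the torsions that separate the dominant and bound shapes. Keeping the model fixed, heat the top of the ladder until they cross repeatedly both ways, and see whether the dominant cluster loses population at 300 K. Test simulated tempering and, separately, Amber96 ψ parameters. Pooling protocols helps to identify the likely free structure, but calculate the rearrangement cost only from an unpooled simulation with reversible crossings.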